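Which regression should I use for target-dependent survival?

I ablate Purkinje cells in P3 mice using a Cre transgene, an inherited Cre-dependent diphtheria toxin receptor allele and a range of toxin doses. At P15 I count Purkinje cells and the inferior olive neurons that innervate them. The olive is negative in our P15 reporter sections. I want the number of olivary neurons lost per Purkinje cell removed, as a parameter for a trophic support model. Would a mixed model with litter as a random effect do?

Recombined cells can lose detectable fluorescence with age, and very little receptor makes them killable. Your negative P15 olive could therefore have been a direct target at P3, in which case higher doses would deplete both populations and inflate your slope under any regression.

Before fitting, inspect the reporter at P3, taking faint olivary label seriously. Track dying cells and microglia daily, because a brief peak can come nearly a week later, though timing is poorly established across lines. If the olive is labeled, estimate your parameter from Purkinje lesions made without this driver.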